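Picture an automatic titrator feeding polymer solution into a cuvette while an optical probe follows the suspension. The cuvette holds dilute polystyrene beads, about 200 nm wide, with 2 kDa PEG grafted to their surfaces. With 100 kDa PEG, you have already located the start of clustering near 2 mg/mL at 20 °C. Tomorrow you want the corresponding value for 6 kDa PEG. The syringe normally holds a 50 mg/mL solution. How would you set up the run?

Begin with the syringe, because the cuvette can never become more concentrated than the solution feeding it. Simple scaling suggests an onset somewhere below 20 mg/mL, so the usual filling looks generous. But for beads with this coating, you should multiply the long-chain onset by 40–50. That gives 80–100 mg/mL, with no additional conversion for chain mass. You could titrate all day and never get there.

Why so much? Perhaps short coils penetrate the grafted layer, whose soft repulsion also masks their attraction. That remains unproven, and the factor comes from one particle type, so use it only to choose your range.

Load 300 mg/mL. Step through 0, 40, 60, 80, 100, 125 and 150 mg/mL at 20 °C. Since the last step doubles the volume, include beads in the feed at their working concentration only if they can be kept uniformly mixed; otherwise, confirm onset in separate tubes at that concentration. Pause the stirring and watch for rapid separation and sediment. Refine around the first response, or extend upward, and check that dilution reverses it.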